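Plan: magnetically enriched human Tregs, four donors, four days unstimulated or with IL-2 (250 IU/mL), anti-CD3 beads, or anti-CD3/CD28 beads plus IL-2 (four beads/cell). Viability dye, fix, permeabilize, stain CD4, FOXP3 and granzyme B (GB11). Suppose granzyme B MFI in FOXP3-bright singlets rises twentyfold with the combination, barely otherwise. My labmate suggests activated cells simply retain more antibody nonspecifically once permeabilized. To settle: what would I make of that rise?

Your labmate's mechanism is real. Activated T cells enlarge, fixation crosslinks their extra protein and adds autofluorescence, and permeabilization exposes more material for antibody to stick to. As a rough estimate, though, that raises background two- or threefold, well short of twentyfold. GB11 is a well-established clone, and your viability and singlet gates remove the dead cells and clumps that stain most misleadingly.

The beads also deserve a thought, since they can fluoresce and remain attached to cells. Beads coated with anti-mouse IgG could even capture staining antibody, although standard directly coupled activation beads should not. To explain your result, they would have to accompany many gated cells and be very bright in the granzyme channel. Your nearly flat anti-CD3 bead condition argues against that, and removing the beads before staining leaves little room for it.

Magnetic enrichment also carries over some conventional T cells, which can gain FOXP3 and granzyme B on activation. A small, very bright population could inflate a mean, but it would need to make up around half of the gate to shift a median this far. With good starting purity and a CD4-positive, FOXP3-bright gate, that is unlikely, so use the median and look at the distribution.

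I would read the rise as genuine induction of granzyme B protein in FOXP3-bright cells by CD3/CD28 stimulation plus IL-2, with background affecting the exact fold change. To satisfy your labmate, preblock a stimulated aliquot with excess unlabelled GB11, which should remove most of the signal; a fluorescence-minus-one control cannot test antibody sticking. The result would show that IL-2 or anti-CD3 alone is insufficient under these conditions, though not that all three signals are individually required.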